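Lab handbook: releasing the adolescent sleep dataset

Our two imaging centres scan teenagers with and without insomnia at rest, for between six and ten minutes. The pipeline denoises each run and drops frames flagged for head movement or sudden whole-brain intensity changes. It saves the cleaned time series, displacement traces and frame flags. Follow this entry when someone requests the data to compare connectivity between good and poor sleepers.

1. Tabulate each teenager's mean retained-frame displacement, scrubbed frame count and proportion retained. Displacement alone can look ordinary in someone who lost much of the scan.

2. Correlate all three with every connection among 1,000 fixed random grey matter voxels. Keep the centres separate, because their differences can confound pooled correlations.

3. Permute each measure across participants to show what chance produces. Aim for over 95% shared area between observed and null densities. A pass on motion does not excuse a failure on data loss.

4. After any failure, reconsider denoising and inspect the scans. Exclude corrupted images, unfixable normalisation failures, motion above Q3 + 3 × IQR and retention below Q1 − 3 × IQR, using our sample's quartiles and interquartile range. Judge loss by proportion, since counts penalise longer runs.

5. Retest everything. If necessary, drop the lowest-retention participants singly until all checks pass. Needing many exclusions means the denoising should change.

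6. Finalise these choices before comparing sleepers, and report overlaps before and after. The cutoff is conventional, and exclusions tuned to it flatter the result.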